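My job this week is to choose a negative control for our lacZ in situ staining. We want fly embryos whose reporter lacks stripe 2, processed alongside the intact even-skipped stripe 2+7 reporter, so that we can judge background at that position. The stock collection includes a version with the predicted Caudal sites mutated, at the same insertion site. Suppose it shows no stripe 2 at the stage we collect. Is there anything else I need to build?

Stain the existing mutant beside the intact reporter and use its stripe 2 region as the negative control. That is all this job requires.

I would need more if I meant to call the Caudal sites activating. In these embryo reporters, the sequences at those sites stop Hunchback from repressing. Mutating Hunchback sites by themselves weakens stripe 2 a little, while adding that mutation to the Caudal-site mutant brings the missing stripe back. Assigning roles therefore takes the wild type, both singles and the double.

But I am only judging staining background. A region without reporter expression serves that purpose whether an activator is missing or a repressor has been let loose. A double mutant would add nothing, and this particular double would put signal back where I want none.

I should remember that the mutant keeps stripe 7, which spreads anteriorly, so I'll measure background at the stripe 2 position only. I'll label the stock "lacks stripe 2," collect matched stages and run both lines in the same batch with no new cloning.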